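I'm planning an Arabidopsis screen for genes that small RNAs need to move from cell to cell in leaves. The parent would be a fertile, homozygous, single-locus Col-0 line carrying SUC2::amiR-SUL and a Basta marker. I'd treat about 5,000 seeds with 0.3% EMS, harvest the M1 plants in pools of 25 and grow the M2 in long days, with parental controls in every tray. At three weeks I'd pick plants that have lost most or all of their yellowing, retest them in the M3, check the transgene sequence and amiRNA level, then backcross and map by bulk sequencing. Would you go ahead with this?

A movement screen finds only the genes needed for the route its reporter takes, so which routes can yours take? RNA made in companion cells has direct access to sieve elements, and yellow veins could partly reflect delivery from older leaves. Anatomy raises that possibility, but it took growing the mutants to discover that SUC2 halos can persist despite substantially reduced movement across the leaf. The likely explanation is that phloem delivery, mostly through primary plasmodesmata, bypasses defects in secondary ones. This rests on limited evidence, but checking your hits could never recover plants you had passed over.

I would build an epidermal ATML1::amiR-SUL line and mutagenise that instead. Its RNA must cross secondary plasmodesmata to bleach the green tissue beneath. Score partial regreening as chlorotic area over rosette area, because redundancy and lethality make complete suppression unlikely. After the M3 retest and transgene check, compare each candidate's mesophyll-to-epidermis amiRNA ratio with the parent's, and map those with a lower ratio first.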